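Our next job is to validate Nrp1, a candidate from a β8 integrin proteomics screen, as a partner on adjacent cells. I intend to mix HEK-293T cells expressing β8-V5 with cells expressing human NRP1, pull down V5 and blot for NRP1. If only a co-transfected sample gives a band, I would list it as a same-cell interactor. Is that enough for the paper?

It isn't, because this overexpressed pair gives that very pattern, yet the neighbours' NRP1 appears once the integrin cells also express rat Nrp1. The evidence goes no further than unquantified blots, so run both mixes side by side.

Transfect separately, mix at 24 hours and harvest 48 hours later. Use an antibody that detects human NRP1 but leaves rat-only lysate blank. Pair the doubly transfected cells with empty-vector neighbours to catch cross-reaction. Also combine their lysate with separately lysed NRP1 cells to catch binding in the tube. Normalize to integrin recovered.

Why would the extra Nrp1 matter? Nobody knows yet. It might bridge to the neighbour's NRP1, steady a weak complex or increase surface integrin. The comparison is useful whichever applies.

If either control approaches the co-culture signal, withhold the intercellular claim. If both mixes are blank, write that none was detected under these conditions. If only the rat Nrp1 co-culture gives a band, report evidence for an intercellular complex dependent on that co-expression, leaving protein or plasmid transfer open.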